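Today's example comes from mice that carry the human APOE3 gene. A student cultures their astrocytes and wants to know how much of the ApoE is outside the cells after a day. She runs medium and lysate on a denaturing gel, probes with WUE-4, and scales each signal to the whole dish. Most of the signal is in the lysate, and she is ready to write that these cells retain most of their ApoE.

Before she does, she needs neuraminidase. WUE-4 under-detects sialylated ApoE even after denaturation, and secreted ApoE can be the more sialylated pool, so her medium may read low. She should halve both medium and SDS-free lysate, give one half enzyme and the other buffer for an hour at 37°C, and blot them side by side. Once the upper bands have collapsed, she calculates medium divided by medium plus lysate from the scaled, digested signals. Our evidence comes from liver cells, so her pairs will tell her how much this matters in astrocytes.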